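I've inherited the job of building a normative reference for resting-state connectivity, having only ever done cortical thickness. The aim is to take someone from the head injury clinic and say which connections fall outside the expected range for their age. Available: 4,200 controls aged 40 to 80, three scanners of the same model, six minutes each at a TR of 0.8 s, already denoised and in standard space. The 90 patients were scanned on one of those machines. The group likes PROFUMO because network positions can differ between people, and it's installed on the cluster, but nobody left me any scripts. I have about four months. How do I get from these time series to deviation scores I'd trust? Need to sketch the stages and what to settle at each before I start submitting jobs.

I'd build the reference on fixed group ICA maps with dual regression, so every new patient can be processed exactly like the controls. PROFUMO separates position from coupling better, but its group priors can shrink abnormalities and complicate scoring newcomers.

1. In weeks 1 and 2, settle quality rules, such as excluding mean framewise displacement above 0.3 mm. Confirm identical preprocessing and inspect patient registrations and lesions. Hold out about 800 controls, including plenty from the patients' scanner.

2. In weeks 3 to 5, run MELODIC with MIGP on training controls at about 25 and 50 dimensions. Discard artefacts, run dual regression, and compute Fisher-transformed full and ridge partial correlations. Time 50 people first.

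3. In weeks 6 and 7, choose features by split-half reliability, or repeat scans if available. Six minutes gives much noisier measures than thickness, so you may need network summaries instead of individual edges. Freeze the pipeline here.

4. In weeks 8 to 11, fit each feature in PCNtoolkit using warped Bayesian linear regression with an age spline, sex, motion and scanner. Don't score patients outside 40 to 80.

5. In weeks 12 and 13, check that held-out z scores have mean zero, SD one and 5% beyond ±1.96, across age, scanner and motion. Add artificial deviations to check sensitivity.

6. Score the patients in the remaining weeks. With 300 edges, a healthy person averages 15 flags, so set the threshold at the 95th percentile of held-out controls' maximum absolute z. Check flags against lesions, medication and drowsiness.

If displaced networks are a central concern, pilot stochastic PROFUMO on at least 1,000 controls alongside this, comparing 25 modes with 100 and 150. The larger fits tend to give more consistent connectivity across people, probably because coarse modes merge distinct signals into spurious edges that would widen your normal range. Check the installed version and count surviving modes, since classic PROFUMO can empty all but about 40. Consistency could also reflect shrinkage, so confirm that split halves still identify individuals using time courses regressed without the group prior. Switch only if you can fit unseen people against a frozen group model with calibrated scores.

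If ICA components prove hard to interpret, Schaefer 100 averaged into networks is a simple fallback.

Try to rescan 20 to 30 people, since whether a flag recurs is your best evidence for trusting it.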